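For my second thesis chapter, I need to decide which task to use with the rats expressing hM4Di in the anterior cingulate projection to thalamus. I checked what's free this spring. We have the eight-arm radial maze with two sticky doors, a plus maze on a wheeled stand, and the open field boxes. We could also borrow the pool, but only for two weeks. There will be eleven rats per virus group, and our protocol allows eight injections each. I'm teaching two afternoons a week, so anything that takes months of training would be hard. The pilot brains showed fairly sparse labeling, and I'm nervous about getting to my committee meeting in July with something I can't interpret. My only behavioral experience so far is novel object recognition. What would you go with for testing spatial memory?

I'd use the plus maze as a T-maze, with one arm blocked, for rewarded alternation. Rats usually learn it in a week or two, it tolerates repeated testing, and it is sensitive to anterior thalamic disruption.

- Lock the wheels during runs, eliminate wobble and mark the floor position, so room cues stay constant.
- With approved food restriction, habituate for four or five days, then train to about 80% correct. Each trial is a forced run followed about 15 seconds later by a choice, with the opposite arm rewarded.
- Train a rotated version too, for at least four drug-free sessions, because cues on the arms can mask a partial deficit. Between forced run and choice, turn the maze 90° or 180° unpredictably, defining the start, blocked arm and correct goal by room position. Check that scores stay well above chance. The benefit is uncertain for your pathway, so test both versions at the same delay.
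- Use your eight injections for two drug and two vehicle sessions per version, of 12 to 16 trials, blind, counterbalanced and at least 48 hours apart. Treat the control virus group identically, and make the group by drug interaction with rotation your main test.
- If baseline exceeds about 90% even with rotation, lengthen the delay before spending any injections.

Sparse labeling is your biggest risk, because it makes a negative result hard to interpret. Immunostain the pilot tissue for the tag now, and improve the injections if coverage still looks poor.

The radial maze is better for separating working from reference memory, but needs repairs and longer training. Object location is a good fallback if you can't restrict food, though noisy for small effects. I'd skip the pool, since two weeks leaves no room for trouble.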